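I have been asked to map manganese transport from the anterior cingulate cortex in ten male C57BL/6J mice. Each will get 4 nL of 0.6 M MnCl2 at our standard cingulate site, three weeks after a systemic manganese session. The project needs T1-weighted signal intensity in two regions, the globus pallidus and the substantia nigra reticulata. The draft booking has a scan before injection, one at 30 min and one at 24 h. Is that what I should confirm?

What I need to decide is whether a day is too long to wait for either region. After this injection it is too long for some. The thalamic reticular nucleus and locus coeruleus enhance by 6 h and fade by 24 h, for reasons that are still unsettled, so a lone late scan understates their earlier signal. If either were on my list, or if I had a target of unknown timing, I would add a scan at 6 h.

My list holds only the globus pallidus and substantia nigra reticulata. Both give more signal at 24 h than at 6 h, and my strain, sex, dose, site and prior exposure match the conditions in which that is known. An extra session would mean another anesthetic for each mouse just to see both targets when they are weaker.

I will align the images, normalize their intensity, average a cube 0.3 mm wide in each target on each side, and divide the 24 h value by the 30 min value. I am confirming the booking as drafted.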